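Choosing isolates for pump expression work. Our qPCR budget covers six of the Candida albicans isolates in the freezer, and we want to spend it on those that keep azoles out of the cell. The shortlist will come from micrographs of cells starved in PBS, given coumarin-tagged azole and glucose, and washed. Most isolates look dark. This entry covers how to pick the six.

Dark images arise from efflux or failed loading. In PBS, which suits rhodamine 6G, this probe can leave even susceptible cells unlabeled, with or without glucose. Reimage before choosing.

1. Add 1 µM probe to cells growing in YPAD for two hours, because labeling appears to need growth.
2. Avoid longer exposures, because this active drug can increase its own uptake, probably by damaging membranes.
3. Shortlist dark isolates only if a susceptible control lights up alongside them. Evidence across strains is thin, so check every run.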